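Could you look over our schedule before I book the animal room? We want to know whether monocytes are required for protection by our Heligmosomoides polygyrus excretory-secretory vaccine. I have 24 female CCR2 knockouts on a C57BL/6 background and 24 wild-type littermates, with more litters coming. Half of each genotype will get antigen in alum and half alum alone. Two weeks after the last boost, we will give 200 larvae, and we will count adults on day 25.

The natural starting point is to count all four groups and test the genotype-by-vaccination interaction. However, your alum-only knockouts may never reach day 25. They can die with intestinal bleeding when larvae leave the gut wall on days 7–9, whereas vaccinated knockouts can survive and clear their worms. I would proceed as follows.

1. Settle humane endpoints with your vet. Check weight, pallor, posture and faecal blood closely throughout days 6–10, record every death or cull, and inspect those intestines for bleeding.
2. Challenge a few unvaccinated knockouts first. The evidence is narrow, and your colony, microbiota and dose may change the risk.
3. If any succumb, assign knockouts and matched comparators to a day 5–6 harvest for larval counts and cell recruitment. Expect similar larval numbers with or without vaccine, because expulsion comes later. A lower dose for everyone might save the late comparison, but it needs another pilot.
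4. Declare now that your main result is the day-25 difference between vaccinated knockouts and vaccinated wild types, with its confidence interval. This matters most, because it holds up without the vulnerable group. Alum-only wild types show that the challenge took.
5. Work out protection as 1 − (vaccinated mean / control mean), saying so whenever you use wild-type controls for knockouts. Test the interaction only if few animals are lost from any group.
6. Present survival next to burdens. Enter a lost group as unavailable, never as zero, and warn that a handful of survivors may be atypical.
7. Confirm that monocytes are reduced in the intestine, and search the wall for live worms before declaring clearance.

If both vaccinated groups are almost worm-free, CCR2 is dispensable for clearance, although other macrophages may still contribute. Deaths among alum-only knockouts would suggest a separate role in surviving infection, without telling you its mechanism.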